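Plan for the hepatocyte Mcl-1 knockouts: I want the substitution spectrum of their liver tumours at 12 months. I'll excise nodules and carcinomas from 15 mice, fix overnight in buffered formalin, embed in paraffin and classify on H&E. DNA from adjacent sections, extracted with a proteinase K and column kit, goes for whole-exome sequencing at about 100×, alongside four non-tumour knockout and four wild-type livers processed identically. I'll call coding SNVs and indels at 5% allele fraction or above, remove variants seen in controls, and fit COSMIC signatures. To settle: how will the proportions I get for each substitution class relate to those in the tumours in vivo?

The measured proportions will probably overstate C>T (G>A on the other strand), with the other five classes correspondingly understated. The size of the bias can't be predicted from this plan.

Formalin fixation and subsequent processing deaminate cytosine to uracil and 5-methylcytosine to thymine, and both are read as T. Overnight buffered fixation limits the damage, but nothing in the extraction repairs it. At 100×, a 5% call needs only about five reads. Small nodules may yield few amplifiable molecules, so copies of a damaged one can reach that threshold, especially where coverage is lower.

This matters because spontaneous mouse liver tumours may carry only roughly tens to a few hundred true coding mutations, so even a modest number of false calls shifts the spectrum. Subtracting control variants removes shared germline variants and recurrent errors, but deamination hits largely different sites in each sample and will survive that filter. Signature fitting could then assign it to SBS30 or SBS1 and suggest a biological cause.

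The best change is to snap-freeze part of each tumour for DNA and fix the rest for H&E. If paraffin is unavoidable, treat with uracil-DNA glycosylase, remove duplicates and require support from both original strands, bearing in mind that the enzyme leaves damage at methylated CpGs. Use the control livers' private calls to estimate the artefact burden, and check a few tumours against frozen halves before interpreting any C>T excess.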